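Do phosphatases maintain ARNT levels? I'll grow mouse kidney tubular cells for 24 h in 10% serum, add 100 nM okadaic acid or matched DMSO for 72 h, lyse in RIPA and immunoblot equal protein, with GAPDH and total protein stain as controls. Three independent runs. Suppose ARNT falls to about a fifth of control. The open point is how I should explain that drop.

If my explanation turned out wrong despite even GAPDH and total protein, what would I have missed? Those controls show that I loaded equal protein, but say nothing about the health of the cells supplying it. Okadaic acid at 100 nM strongly inhibits PP2A and related phosphatases, and in most cultured cells it causes rounding, mitotic arrest, detachment and apoptosis within about a day. I am applying it for three.

Could that account for an 80% loss? It easily could. Dying cells suppress translation and activate proteases, depleting regulatory proteins while abundant, stable GAPDH persists. Loading equal protein would hide even a massive loss of cells, and three runs would simply reproduce the injury. Severe toxicity is the expected outcome here.

I would therefore report that ARNT fell after prolonged, probably cytotoxic treatment, without concluding that phosphatases maintain it. Next I would try roughly 1 to 20 nM, plus 100 nM for just a few hours, measuring cell counts, viability and cleaved caspase-3, and confirming inhibition with a PP2A phosphosubstrate. If ARNT falls while the cells are still healthy, and partial PP2A knockdown agrees, I can argue for regulation. If it falls only as they die, toxicity is my explanation.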